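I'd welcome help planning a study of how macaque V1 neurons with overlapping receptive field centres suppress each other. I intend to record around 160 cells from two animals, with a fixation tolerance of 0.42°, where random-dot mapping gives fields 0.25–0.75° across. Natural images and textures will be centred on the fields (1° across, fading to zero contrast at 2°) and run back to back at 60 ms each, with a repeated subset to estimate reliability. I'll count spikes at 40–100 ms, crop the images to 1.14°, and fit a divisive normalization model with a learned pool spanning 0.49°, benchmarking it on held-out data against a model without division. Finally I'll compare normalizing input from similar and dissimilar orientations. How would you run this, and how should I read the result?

The main interpretive question is where the suppression originates. The images extend beyond the mapped fields, and cropping changes only what the model sees. Because orientation is correlated across neighbouring image regions, tuned surround suppression could be credited to the central pool.

To explain the result, however, that contribution would have to rival local suppression. Dot mapping underestimates the summation region, often by roughly twofold or more, so these cells probably summate over about 0.5–1.5°. The full-contrast image is about that size, leaving mostly a fading rim for the near surround and nothing for the far surround. Surround suppression also tends to lag the central response, so the early window reduces its share. Some leakage is plausible for the smallest fields, but it is unlikely to dominate the population.

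Eye position is another concern, since 0.42° is comparable to a field width. That is an acceptance limit, though, and typical fixation scatter is considerably smaller. Jitter blurs phase and position while preserving orientation, so it limits claims about the pool's exact size more than its tuning. Carryover from the preceding image should likewise mainly add noise, provided the order is randomised.

The study can run essentially as planned. Keep each source image and its derived textures in the same data split, give both models matched filters and readouts, and score them against explainable variance from the repeats. Fix the orientation boundary beforehand, for example at 45°, and compare weight multiplied by activity, allowing for the number of features in each group. Better held-out prediction with division, together with stronger input from similar orientations, supports orientation-specific normalization in and immediately around the centre, especially if a model with an untuned pool does worse. Equal inputs would suggest untuned normalization. Persistence of the effect in cells with the largest fields, and little gain from widening the crop and pool, would strengthen the central interpretation. The weights describe functional suppression and do not establish connections between the recorded cells.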